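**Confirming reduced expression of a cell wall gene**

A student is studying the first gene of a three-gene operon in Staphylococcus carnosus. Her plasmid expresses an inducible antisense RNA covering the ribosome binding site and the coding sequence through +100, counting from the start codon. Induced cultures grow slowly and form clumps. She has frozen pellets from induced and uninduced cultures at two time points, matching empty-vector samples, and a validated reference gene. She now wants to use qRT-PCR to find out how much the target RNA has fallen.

The most consequential choice is where to put the primers. A pair wholly inside the targeted region also amplifies the antisense and its plasmid. Moving both downstream seems to solve this, but RNA beyond the paired site may survive cleavage. A downstream assay can then read almost normal when little intact message remains.

1. **Make the primary amplicon straddle the boundary.** Put the forward primer around +10 to +30 and the reverse around +160 to +200. The product requires RNA that is continuous across most of the paired site. The antisense lacks the reverse primer's site and cannot amplify exponentially.
2. Add an amplicon around +250 to +370 and one in each later gene to see how far the loss extends.
3. Assay the antisense with one primer in its transcribed vector sequence and one in the insert.
4. Reverse-transcribe DNase-treated RNA with random primers, using the same cDNA for every assay. Include both time points, since knockdown can fade.
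5. Calculate ΔCt as target Ct minus reference Ct, and ΔΔCt as induced ΔCt minus uninduced ΔCt. Report the fraction remaining, 2^(−ΔΔCt), separately for each amplicon.
6. Confirm that the straddling pair gives no meaningful product from plasmid free of chromosomal DNA, and that inducer leaves its signal unchanged in empty-vector cells.
7. Mix equal amounts of induced and uninduced RNA before reverse transcription. A signal below their linear average suggests that antisense interferes with the assay and exaggerates the drop.

If only the straddling signal falls, the effect on the RNA is local. If later genes also fall, they may contribute to the clumping. If nothing falls despite antisense induction, measure protein or activity, because translation may still be blocked.

Evidence for local loss is limited, and laboratories report mixed results. Compare the two positions in your own strain. They will agree if the whole message is degraded.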